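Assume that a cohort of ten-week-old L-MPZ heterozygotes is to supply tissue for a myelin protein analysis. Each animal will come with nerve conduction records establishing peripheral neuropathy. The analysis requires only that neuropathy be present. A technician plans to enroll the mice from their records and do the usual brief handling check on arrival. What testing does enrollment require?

Start with how each observation comes about. A conduction recording measures how quickly a stimulated nerve carries a signal. A suspension test records limb position, an indirect sign that can depend on how long the mouse has hung.

L-MPZ heterozygotes tend to bring their hindlimbs together only after several minutes. It follows that a short look would probably mislead someone who relied on posture to discover whether the line was affected. That person would have reason to film for six minutes.

Now consider what enters the present decision. A mouse qualifies if it has neuropathy, and its conduction record establishes that it does. If it closed its legs late in a long suspension, it would qualify. If it stayed spread throughout, it would still qualify, since normal posture does not exclude neuropathy.

Both outcomes lead to the same action, so prolonged suspension would cost time and stress the animals for no gain. The technician should enroll the mice from their records and carry out the ordinary arrival check as planned.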